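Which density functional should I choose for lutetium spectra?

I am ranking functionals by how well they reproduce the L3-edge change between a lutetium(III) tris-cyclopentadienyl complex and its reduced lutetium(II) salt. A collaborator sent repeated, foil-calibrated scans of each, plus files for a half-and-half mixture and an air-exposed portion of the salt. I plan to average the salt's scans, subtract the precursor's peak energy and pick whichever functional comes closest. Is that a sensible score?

It is sensible only once you know that the target spectrum belongs to Lu(II). The added electron is 5d, so the white line falls by only about 2 eV. Partial oxidation can leave a single broad peak at an intermediate energy, and your score would then reward a functional that underestimates the shift. You need evidence of integrity beyond the number you are fitting.

That evidence is a faint rising-edge shoulder, present in the trivalent complex and lost on reduction.

1. Confirm that all samples were measured with identical settings and a simultaneous foil, in vacuum with an unfocused beam at 100 K or less. Warm samples can oxidize within seconds in a focused beam.
2. Normalize the scans, put them on one energy grid and calculate d²μ/dE². Apply equal smoothing to all, just enough to make the precursor's shoulder consistent between repeats.
3. Identify the precursor's extra minimum about 2–3 eV below its white-line maximum. Take care to distinguish it from each spectrum's main white-line minimum, especially as the Lu(II) peak moves toward this region.
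4. Find the weakened feature in the mixture. If you cannot resolve it there, these data cannot certify the salt.
5. Accept the salt as predominantly divalent if the extra minimum is missing at comparable noise. A remnant indicates Lu(III). Compare early and late scans, and exclude any with ingrowth.
6. Obtain peak energies from dμ/dE = 0. The salt's should be below the precursor's, and the air-exposed portion's should be at the trivalent position. Check that portion for the shoulder, which decomposition products may lack.

Now average the accepted scans and rank your functionals. Treat close scores as ties, since minor contamination cannot be bounded without a mixture series. Also avoid scoring on the shoulder's orbital origin, because its assignment to a particular 2p→5d transition is tentative.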